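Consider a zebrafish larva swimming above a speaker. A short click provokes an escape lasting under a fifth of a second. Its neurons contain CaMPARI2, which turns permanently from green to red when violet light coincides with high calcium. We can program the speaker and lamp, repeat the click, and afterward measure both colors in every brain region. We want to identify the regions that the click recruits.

Let p(t) be the convertible fraction of indicator at time t after the click. For N pulses of irradiance I, width w and onset d, modest conversion gives a red/green ratio of approximately

R ≈ kNI × (integral of p(t) from d to d + w),

where k is a constant. Controls whose pulses end at the click sample the baseline p₀, giving kNIwp₀. Dividing cancels the dose:

log2(R / median control R) ≈ log2(mean p during the pulse / p₀).

Contrast therefore depends on placing a short pulse where p is highest. If p jumped immediately and then decayed, the earliest onset would win. In practice, starting at 250 ms labels more weakly and variably than starting at 500-750 ms. Calcium accumulation and slow indicator switching are plausible, unproven causes.

Hence set d = 750 ms and w = 250 ms, with N near 100, I near 1.1 W/cm² at 405 nm, and clicks 45 s apart. The algebra cannot fix d, and findings vary among laboratories, so test 250, 500, 750 and 1,000 ms yourself.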